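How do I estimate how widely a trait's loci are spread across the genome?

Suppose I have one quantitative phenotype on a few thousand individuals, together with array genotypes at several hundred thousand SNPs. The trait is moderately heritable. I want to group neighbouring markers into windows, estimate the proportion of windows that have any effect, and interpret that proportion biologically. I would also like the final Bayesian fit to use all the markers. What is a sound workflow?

Use two fits: estimate the proportion P on evenly thinned markers with one common effect variance, and treat it as known when you return to full density. P describes the placement of causal loci, so it can carry over between panels.

The tempting alternative is to sample P under a flat prior with everything included. At your ratio of markers to records, a common-variance model may declare almost the entire genome active, most likely by fitting noise within dense windows. Convergence does not exclude this bias. Assigning variances by window creates a different problem: an included window with almost no variance resembles an excluded one, so P barely leaves its start.

1. Divide the genome into W windows of about 1 Mb, and reduce the panel to roughly 50,000 regularly spaced SNPs.
2. Let each of an active window's m SNPs enter with probability min(1, k/m), choosing k = 10.
3. Calculate the prior mean of the common variance as Va/(H × P₀ × W × k), for additive genetic variance Va, average heterozygosity H and initial proportion P₀.
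4. Count the active windows, w, in each cycle and sample P from Beta(1 + w, 1 + W − w). Launch chains from distant values, such as 0.04 and 0.4.
5. Treat start-dependent answers or values near one as suspect. Small samples can cause inflation even after thinning. Test recovery using phenotypes simulated on your genotypes, and if it fails, use fewer markers or show results over assumed proportions.
6. Refit the same windows with all markers and P held at the first fit's posterior mean. Set k = 2 and update the variance prior. Variances may now differ by window.
7. Check your conclusions at both ends of the first fit's credible interval. For narrower windows, rescale P so that P × W stays about the same.

The evidence amounts to a little simulation work on each stage separately. It does not establish recovery for rare variants, major genes, real phenotypes or other samplers. Prediction is fairly forgiving of a wrong P, but your biological interpretation depends on those checks.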